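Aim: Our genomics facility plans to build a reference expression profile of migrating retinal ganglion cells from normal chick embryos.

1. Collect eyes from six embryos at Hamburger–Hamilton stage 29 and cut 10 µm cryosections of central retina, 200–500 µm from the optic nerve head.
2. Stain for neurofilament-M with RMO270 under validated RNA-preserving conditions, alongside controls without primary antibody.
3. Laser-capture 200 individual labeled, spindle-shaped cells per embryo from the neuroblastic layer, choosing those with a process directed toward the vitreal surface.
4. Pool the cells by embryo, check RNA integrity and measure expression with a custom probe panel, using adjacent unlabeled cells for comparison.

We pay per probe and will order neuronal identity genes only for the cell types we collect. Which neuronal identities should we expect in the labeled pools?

At stage 29, about six days of incubation, central chick retina is producing several kinds of neuron at once. Ganglion cells are still being born, but so are cone, horizontal and amacrine cells. I therefore need to know whether anything in the selection separates them.

RMO270 recognizes neurofilament-M, which is conspicuous in ganglion cells and their axons. But this is a structural protein, and young retinal neurons of other classes can express it transiently as they differentiate and move. The antibody could be perfectly specific for its protein and still label several lineages. Omitting the primary tests background from the detection reagents, so it cannot settle this, and good RNA integrity says nothing about identity.

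Does the shape rescue the selection? I doubt it. Cells squeezed within a neuroepithelium tend to be spindle-shaped, and a vitreal process need not be an axon. Amacrine and horizontal precursors also move inward, and newborn photoreceptors may briefly retain a basal process. In a 10 µm section, I could rarely follow that process far enough to see it join the fiber layer.

The location does help exclude settled ganglion cells, but staying near the optic nerve head samples the more advanced retina, where other classes are most likely to be emerging. Adjacent unlabeled cells will help show what is enriched over neighboring material, without making the labeled pool pure. Once 200 cells are combined, a panel containing only ganglion markers would give a convincing positive result while concealing the rest.

I would expect a mixture of ganglion, amacrine, horizontal and photoreceptor precursors, the last mostly cones. I am fairly confident of the mixture, but not of its proportions, and expect few bipolar precursors because they are mainly born later. I would order early identity probes for all four classes, such as POU4F2 and POU4F3 for ganglion cells, PTF1A and TFAP2A for the amacrine and horizontal lineages, ONECUT1 and LHX1 for horizontal cells, and OTX2 and RXRG for photoreceptors. I would describe the reference as a profile of neurofilament-M-positive neuronal precursors.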